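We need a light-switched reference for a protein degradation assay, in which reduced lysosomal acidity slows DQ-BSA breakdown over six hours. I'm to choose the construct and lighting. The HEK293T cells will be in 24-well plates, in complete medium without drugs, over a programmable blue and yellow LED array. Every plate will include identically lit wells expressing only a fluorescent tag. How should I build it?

Anyone would worry about mistaking hours of light stress for an opsin effect, but the lit tag-only wells will expose that.

My real difficulty is choosing a perturbation for a steady state held up by continuous pumping. Knowing what a channel lets through describes just one flux. The pump feels the resulting voltage change, and its answer can be larger than the original disturbance.

I would have reached for ChR2 to let protons out. With V-ATPase untouched, however, it acidifies HEK293T lysosomes, probably because cations leave and the pump meets less resistance. DQ-BSA degradation rises with it. My reference for slow breakdown would run fast, and I might blame the assay.

A proton-conducting opsin is therefore no guarantee of higher pH, and ChR2 delivers that only when the pump is inhibited. I'll use lysosomal NpHR3.0, the chloride pump, which is known to raise pH and reduce degradation in these cells. First I'll confirm on the microscope that 594 nm light brightens lysosomal pHluorin within one to three minutes. For the plates, I'll give 80 ms yellow pulses at 5 Hz and about 2 mW/cm², which cells tolerate for six hours.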